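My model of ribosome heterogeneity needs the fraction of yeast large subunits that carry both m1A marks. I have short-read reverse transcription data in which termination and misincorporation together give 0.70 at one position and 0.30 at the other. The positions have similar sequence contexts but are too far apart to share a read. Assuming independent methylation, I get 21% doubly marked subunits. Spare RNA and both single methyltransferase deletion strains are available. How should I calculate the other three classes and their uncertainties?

Your largest uncertainty is whether those inputs are occupancies. A methylated molecule looks unmodified whenever the enzyme reads through and inserts T, and similar contexts do not guarantee similar rates of this. The true doubly marked fraction could be several times your estimate, which error bars from read counts would never reveal.

Begin by computing s = a + (1 − a)m at each position. Here a is the share of reads covering the 3′ neighbour that terminate there, and m is the share of reads covering the position that mismatch. Use the deletions to verify that both signals come from m1A and to remove background.

If truncated and extended cDNAs are recovered equally, each occupancy lies between s and 1. Your present figures thus allow 21% to 100% doubly marked subunits under independence, and they do not say which singly marked class is larger.

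To narrow this, purify 25S rRNA from the spare sequenced material and from each deletion strain. Quantify its nucleosides by LC-MS with an isotope-labelled internal standard, and multiply m1A/A by the adenosine count of the molecule. Digestion pools the positions, so use each deletion to obtain the surviving position's occupancy, and verify that the two add up to the wild type. Do not substitute an oligonucleotide curve, whose slope may not hold in rRNA.

With measured occupancies p and q, the doubly marked fraction is pq. The singly marked fractions are p(1 − q) and q(1 − p), and the unmarked fraction is (1 − p)(1 − q). Propagate roughly 10% error on each input, along with culture variation, and state that independence is untested.

Finally, divide each s by its occupancy. These detection probabilities permit semi-quantitative estimates in later samples, for the same position and protocol only. They also show whether detection differs in your hands, which is worth knowing because the existing evidence is slight.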